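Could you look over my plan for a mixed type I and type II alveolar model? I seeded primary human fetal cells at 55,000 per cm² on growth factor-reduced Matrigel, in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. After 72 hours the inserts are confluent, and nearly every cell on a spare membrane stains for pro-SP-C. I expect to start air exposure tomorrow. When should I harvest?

Pro-SP-C in nearly every cell at 72 hours reflects an immature sheet, in which surfactant proteins are expressed alongside type I markers. Most of your HTII-280-positive type II cells have yet to appear. They gather on top of that sheet after confluence, and starting air exposure tomorrow would give you fewer of them.

Leave both compartments filled through day 14, renewing your present medium every two to three days. Expect type II cells to make up roughly a tenth of the culture. Then withdraw the apical medium and harvest 7–14 days later. At that stage, air maintains the population while improving junctions and surfactant production.

The schedule has a narrow evidence base, so check your lot by staining submerged spares on days 3, 7, 14, and 21. Calculate 100 × HTII-280-positive cells / total nuclei, record positive cells per area, and lift future batches when the numbers level off. Use HTI-56 to identify type I cells, and assess maturation separately with junction imaging and a phosphatidylcholine assay.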